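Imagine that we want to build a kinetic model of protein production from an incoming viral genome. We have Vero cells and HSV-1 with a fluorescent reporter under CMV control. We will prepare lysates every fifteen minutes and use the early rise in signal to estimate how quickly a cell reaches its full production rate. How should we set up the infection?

Most of you would bind five infectious units per cell in the cold, warm to 37°C and call that time zero. Nearly every cell gets infected, so it seems sound. Yet those cells become fluorescent over a span longer than three hours. Your curve steepens partly because more cells keep joining, and your model would mistake that for slow acceleration within each cell.

Could we fix it by releasing all the genomes at the nucleus together? Substantial spread survives even that, perhaps because of what happens after delivery.

What helps most is the temperature you warm to. Give the virus an hour at 4°C, jump to 39°C, and remain there. Onsets draw together while the median stays almost put. Use twenty infectious units per cell too, and take matching mock samples at 39°C.

We know this works for this promoter, cell line and dose. Native promoters would need their own verification, and our fitted rates will describe 39°C. So run the warmer infection, image parallel wells every ten minutes, and put the remaining onset distribution into the model.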